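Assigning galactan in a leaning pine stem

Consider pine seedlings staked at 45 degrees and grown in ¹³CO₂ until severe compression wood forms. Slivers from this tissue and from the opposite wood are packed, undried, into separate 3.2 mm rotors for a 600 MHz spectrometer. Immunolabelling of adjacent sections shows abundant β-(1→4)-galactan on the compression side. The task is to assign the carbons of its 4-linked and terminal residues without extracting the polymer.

The choice of experiment depends on molecular motion. Mobile primary-wall galactan suits rapidly recycled direct-polarisation INADEQUATE. The galactan of compression wood is comparatively immobile and disordered in its native state, however, and gives broad lines that overlap cellulose. INADEQUATE consequently yields an incomplete assignment, however it is excited.

The remedy is to view each residue through its distinctive C4. Record cross-polarisation proton-driven spin diffusion spectra of both tissues under identical conditions, with 12 kHz spinning, 1 ms ramped contact and 2 s recycling. A mixing time of 30 ms keeps correlations largely within residues.

After identical processing, take slices at 78.5 ppm (4-linked C4) and 69.5 ppm (terminal C4), and evaluate the following for each:

difference = compression slice − k × opposite slice

Estimate k by matching cellulose C4 at 89 ppm. Trustworthy peaks keep their positions as k changes and together form a complete galactose pattern. Backbone C1 lies near 105 ppm, C6 near 62 ppm, and C2, C3 and C5 between 72 and 76 ppm. The subtraction is not quantitative, because the reference contains some galactan and differs in other polymers.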